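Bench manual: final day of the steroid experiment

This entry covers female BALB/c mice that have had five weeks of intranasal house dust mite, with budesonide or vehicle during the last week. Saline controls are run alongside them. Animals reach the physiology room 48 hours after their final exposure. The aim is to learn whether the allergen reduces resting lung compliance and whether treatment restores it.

1. **Record oscillometry first, but never treat a null as normal compliance.** It shows roughly a 3% allergen deficit, and partial loops 6%, against 35% from degassed lungs.
2. **Degas under deep anesthesia.** About five minutes of pure oxygen followed by five of airway occlusion gives every lung an airless start. This is terminal.
3. **Inflate gradually to 40 cmH₂O and withdraw to −10 cmH₂O.** The full excursion exposes the deficit.
4. **Compare groups on deflation ΔV/ΔP at 3–7 cmH₂O.** This outcome leaves room to see recovery.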